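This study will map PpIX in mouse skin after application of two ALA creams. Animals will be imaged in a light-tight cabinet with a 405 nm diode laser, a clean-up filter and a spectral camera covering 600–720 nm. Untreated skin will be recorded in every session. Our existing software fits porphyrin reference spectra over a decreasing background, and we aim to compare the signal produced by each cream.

We will retain the decreasing background. That constraint causes trouble when excitation comes from a filtered white lamp, whose leaked red light reflects off tissue and can make the baseline climb. Our source is a filtered laser in a dark cabinet, so the background should be ordinary falling autofluorescence, which we will confirm on untreated skin.

Each pixel will be fitted with nonnegative PpIX and photoproduct amplitudes over that background. Detection will require the PpIX amplitude to exceed its 99.99% confidence half-width. Creams will be compared using one mean amplitude per animal.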